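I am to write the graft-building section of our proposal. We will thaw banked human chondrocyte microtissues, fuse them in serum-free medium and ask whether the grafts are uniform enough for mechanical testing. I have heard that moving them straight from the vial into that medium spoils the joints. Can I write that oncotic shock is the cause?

No, I can only name it as a candidate. Direct transfer does kill surface cells and leave lasting glycosaminoglycan-poor seams, probably where those cells get trapped. But the killer could be leftover DMSO as well as the sudden loss of external protein, and the remedy addresses both. I will describe the damage as fact, mention both candidates and specify this at 37 °C: wash each 1 mL vial's contents in 10 mL of DMSO-free 90% fetal bovine serum, soak for five minutes each in 50% and 10% serum, then wash into serum-free medium.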